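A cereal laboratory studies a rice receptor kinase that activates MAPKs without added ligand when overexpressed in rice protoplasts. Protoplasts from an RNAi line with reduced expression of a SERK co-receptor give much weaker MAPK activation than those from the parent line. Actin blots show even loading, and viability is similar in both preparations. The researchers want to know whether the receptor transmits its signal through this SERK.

The actin blot shows that equal amounts of extract were loaded, but nobody has measured the receptor. Removing a co-receptor can lower the abundance of its partner, as happens to SOBIR1 when BAK1/SERK3 homologues are silenced in Nicotiana benthamiana. This is easily overlooked because disabling an autoactive receptor's own kinase often raises its level. A missing protein, however, takes away physical support as well as activity. Weak MAPK activation could thus reflect either scarce receptor or ineffective receptor.

The evidence comes from one overexpressed receptor in one host, so the direction of change in rice must be measured. Collect protoplasts while they are healthy, immunoprecipitate the receptor from equal total protein and compare the lines. A steady or increased amount removes this concern. A decrease leaves the RNAi result ambiguous.

To resolve it, interfere with co-receptor function in the parent line. Transfect the receptor together with a neutral plasmid, wild-type SERK or an untagged dominant-negative SERK. The kinase-dead D416N and immunity-impaired C408Y forms of Arabidopsis BAK1 are useful models, although their rice equivalents need validation. Adjust plasmid doses until receptor levels are comparable, since the whole comparison rests on that match.

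Stain the immunoprecipitated receptor in a gel with Pro-Q Diamond for phosphate and then Sypro Ruby for protein. Divide the first intensity by the second, and express the result as a percentage of the neutral control. Include kinase-dead receptor to estimate background. A signalling role is supported when the variants reduce both this value and MAPK activation relative to wild-type SERK. Where a suitable ligand is known, repeat the test on a ligand-induced response.

These results do not identify which kinase phosphorylates which. Any claim that the SERK stabilises the receptor also requires checks of receptor transcripts and an unrelated membrane protein.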